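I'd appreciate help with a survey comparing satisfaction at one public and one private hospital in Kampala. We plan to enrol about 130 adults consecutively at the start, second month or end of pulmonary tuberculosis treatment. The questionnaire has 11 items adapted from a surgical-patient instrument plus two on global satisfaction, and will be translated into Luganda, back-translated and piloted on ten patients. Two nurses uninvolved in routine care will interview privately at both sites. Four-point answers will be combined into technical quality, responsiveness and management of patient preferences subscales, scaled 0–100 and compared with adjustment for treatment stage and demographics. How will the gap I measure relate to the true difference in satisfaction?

Suppose the survey gave a misleading gap although translation, piloting and interviews all went smoothly. One explanation would be that the borrowed surgical items meant something different to tuberculosis patients, which back-translation and ten pilot interviews could miss. However, questions about competence, attentiveness and respect for preferences transfer fairly readily, and both hospitals receive the same instrument. Imperfect items would mainly add noise. Creating a false gap would require several items to be understood differently between sites, which is unlikely in one city with the same interviewers. Internal consistency and agreement with the two global items will provide a useful check.

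A less visible step is enrolment, because patients who abandoned treatment cannot be interviewed, and adjustment for stage does not restore them. As a rough illustration, if one hospital lost ten percentage points more of its patients, and those patients would have scored 20 points lower, the gap at later stages would shift by about two points. The pooled shift would be smaller because new patients are included. This matters only if the true gap is small or the losses are very unequal, which the treatment registers can show.

Patients may also answer politely when speaking to a nurse on hospital premises. Private interviews with independent staff reduce this, and a shared upward shift cancels in the comparison. It would compress the gap appreciably only if many answers reached the top category.

The measured gap should therefore be a reasonable estimate of the true difference among patients attending these two hospitals, probably with slight understatement. With about 65 patients per site and an assumed standard deviation of 15–20 points, the 95% margin is roughly five to seven points, probably larger than these biases. A gap of ten points or more should be dependable in direction, although it will not describe public and private care in general.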